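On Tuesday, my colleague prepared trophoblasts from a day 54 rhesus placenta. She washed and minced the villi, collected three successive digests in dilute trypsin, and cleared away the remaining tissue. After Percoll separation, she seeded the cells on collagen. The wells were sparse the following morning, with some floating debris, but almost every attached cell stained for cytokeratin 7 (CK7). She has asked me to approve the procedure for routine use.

She probably stopped before the best cells came out. Roughly half of an early harvest can express both CK7 and vimentin, which her stain cannot reveal. She should add five agitated 30-minute digests in 0.2% trypsin at 37 °C and pool those separately for culture. Expect many more cells, with little stromal carryover after Percoll and plating. Because the ideal cutoff is unsettled, she should co-stain both pools at 24 hours and require at least 90% of all cells to be CK7-positive and vimentin-negative.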